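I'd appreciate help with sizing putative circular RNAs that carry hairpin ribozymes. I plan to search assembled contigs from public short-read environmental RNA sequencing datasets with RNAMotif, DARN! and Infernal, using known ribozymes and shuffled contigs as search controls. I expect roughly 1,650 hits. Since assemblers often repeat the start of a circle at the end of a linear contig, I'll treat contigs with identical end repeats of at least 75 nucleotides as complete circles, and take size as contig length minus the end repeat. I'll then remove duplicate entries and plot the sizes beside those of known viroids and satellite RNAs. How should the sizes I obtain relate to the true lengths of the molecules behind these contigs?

A circle has no natural starting point, so an assembler walks around it and typically stops after repeating some sequence. A 600-nucleotide circle reported with a 99-nucleotide overlap gives a 699-nucleotide contig, and subtracting one copy of the overlap restores 600. A chance match of 75 nucleotides is negligible in sequence of ordinary complexity.

One concern is that rolling-circle replication produces tandem multimers, which might inflate the sizes. However, identical copies follow the same path through an assembly graph and normally collapse to one unit. Sequence variants could occasionally yield a dimeric contig, but this should affect a minority, recognisable by aligning each trimmed sequence against itself. The same collapse means that a linear multimer can look circular, although the length recovered is still that of the replicating unit.

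Another concern is selection. The overlap often reflects the assembler's k-mer setting, so datasets assembled with short k-mers may contribute few circles, and long or rare molecules are less likely to be covered completely. This affects which molecules enter the plot without altering the sizes of those retained.

The calculated sizes should therefore match the true monomer lengths closely, usually exactly or within a few nucleotides, with no systematic offset. They can reasonably be plotted beside viroid and satellite RNA lengths, which are also quoted as monomers, and described as the unit lengths of the putative circles that assembled completely.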